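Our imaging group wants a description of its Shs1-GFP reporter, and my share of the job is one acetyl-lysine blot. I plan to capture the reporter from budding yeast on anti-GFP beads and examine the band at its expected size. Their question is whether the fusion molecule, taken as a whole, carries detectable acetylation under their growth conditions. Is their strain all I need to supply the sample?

A C-terminal GFP greatly weakens the acetyl-lysine signal of Shs1, so if I wanted the native protein's level I would leave it untagged and recover it through Cdc11-GFP. Here, though, the fusion is the very thing they are asking about. Even a faint band would be a fair description of their reporter, whereas untagged Shs1 would answer a different question. I will use their strain, pull down Shs1-GFP directly, identify its band against a strain lacking it, and report the result as acetylation of the fusion.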